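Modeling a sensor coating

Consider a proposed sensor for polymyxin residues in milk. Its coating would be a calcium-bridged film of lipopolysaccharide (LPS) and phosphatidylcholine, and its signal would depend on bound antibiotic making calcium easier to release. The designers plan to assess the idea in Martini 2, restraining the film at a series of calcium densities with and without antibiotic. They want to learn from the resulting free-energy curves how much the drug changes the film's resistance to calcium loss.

A free-energy curve records the cost of everything that accompanies a change in density, including any change in the film's physical state. One such change is known in Martini 2 Ra-LPS/POPE membranes with up to five colistins. As calcium is depleted, the neighboring water, ions and core sugars freeze, and the peptide reduces the depletion required. The sensor film has another composition, so its designers should find out whether it does the same. Smooth, converged curves cannot tell them.

Begin by simulating the film with no restraint and no drug. Measure each lipid A phosphate's root-mean-square fluctuation, √⟨|x − ⟨x⟩|²⟩, where x is position and the brackets denote time averages. The mean over phosphates defines normal mobility.

Next, run the restrained windows along ξ = N/(πr²). Here N counts calcium, through a smooth switching function, in a cylinder that crosses the film and has radius 1.2 nm. Fit the bottom of each curve to F = k(ξ − ξ₀)² + c, in which ξ₀ is the favored density and k the stiffness.

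The decisive step is to repeat the fluctuation measurement in every window, at every drug loading, and graph it against ξ. Wherever it is low, and throughout the fitted range, inspect maps of headgroup water density averaged over matching lengths of time. Immobilized beads appear as sharp points.

Normal mobility across all fitted windows allows the usual comparison of k within the model. Frozen windows confound it and must be reported that way. A refit confined to densities where every film is mobile is the first thing to attempt, though it is not always possible or informative.

In Ra-LPS/POPE, freezing is the likely reason that Martini 2 predicts stiffening, while an atomistic model, differing in several respects, predicts slight softening. Since the sensor depends on that sign, the designers should confirm it in another force field before accepting or rejecting the coating.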